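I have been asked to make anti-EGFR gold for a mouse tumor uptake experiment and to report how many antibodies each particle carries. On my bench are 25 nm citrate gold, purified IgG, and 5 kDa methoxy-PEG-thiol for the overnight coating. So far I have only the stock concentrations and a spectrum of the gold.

The usual route is to adsorb IgG and let PEG fill the gaps, but overnight excess thiol and washing can leave no detectable antibody. Thiol probably displaces it, even when the antibody goes on first and below saturation.

My IgG therefore needs a sulfur anchor. I will react it with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Keeping everything cold, I will mix about 10 IgGs per particle with bare gold for two hours, backfill overnight, and wash by centrifugation. I can plan on keeping about half.

For the count, I will measure the gold by absorbance, strip with DTT, heat in SDS at 95 °C for 15 minutes, and pellet it. The supernatant goes on a fluorescently stained gel beside plain and PEGylated standards. Moles of antibody divided by moles of particles gives my answer.

Labs differ on how much adsorbed antibody survives, so I will check by carrying unmodified IgG through the same steps.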